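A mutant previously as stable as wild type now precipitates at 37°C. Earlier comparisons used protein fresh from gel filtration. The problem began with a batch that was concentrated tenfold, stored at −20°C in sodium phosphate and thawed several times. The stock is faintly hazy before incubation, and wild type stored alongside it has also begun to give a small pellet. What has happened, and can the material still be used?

The batch has most likely been damaged by freezing and thawing. Sodium phosphate can fall from pH 7 to around 4 as it freezes, and each cycle exposes the concentrated protein to that acidity and to ice surfaces. The haze is aggregate, which can seed further precipitation at 37°C. The wild-type pellet also points to storage, although the mutant may be more sensitive to it.

Some material is probably recoverable for pilot work, but use fresh preparations of both proteins for any reported stability comparison.

- Spin at 16,000 to 20,000 g for 20 minutes at 4°C and measure what remains in solution.
- Run the supernatant over gel filtration, since spinning leaves small aggregates behind. Keep only the peak at the original elution volume, and check its activity if possible.
- Repeat the 37°C test that day, with both proteins at the concentration originally used.

If the mutant behaves normally again, the handling was responsible. If it still precipitates, test a fresh preparation before and after concentrating, without freezing, to separate lasting storage damage from a real solubility defect.

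For future batches, use 20 mM HEPES at pH 7.5 with 150 mM NaCl and 10% glycerol, adding 0.5 mM TCEP if there are free cysteines. Flash-freeze single-use aliquots, store at −80°C, and thaw quickly and spin before use.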